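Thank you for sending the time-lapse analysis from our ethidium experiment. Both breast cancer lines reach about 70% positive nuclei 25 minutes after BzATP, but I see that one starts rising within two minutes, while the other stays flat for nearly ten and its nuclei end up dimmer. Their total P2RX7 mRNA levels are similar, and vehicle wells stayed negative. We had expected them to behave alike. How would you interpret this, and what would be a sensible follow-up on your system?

My best guess is that the slower line has less functional P2X7 at its surface. Slower dye entry would give both later threshold crossing and dimmer nuclei, while the percentage positive eventually catches up. Reaching 70% doesn't establish that either line forms the classic large pore, since ethidium can enter cells that exclude larger dyes. I'd consider three explanations:

- The lines differ in receptor abundance or form. Total mRNA misses differences in trafficking, polymorphisms and splice variants such as P2X7B, which conducts ions but supports little dye uptake alone.
- The late uptake uses a secondary route, such as pannexin 1 or membrane damage. This becomes likelier if individual nuclei stay flat and then brighten abruptly.
- The slower line simply stains less brightly, perhaps through lower DNA content, although that alone is unlikely to explain the lag.

I'd first reanalyze the existing movies for onset time and slope in each nucleus. Next, we could image both lines for 45 minutes with 30, 100 and 300 µM BzATP, with and without 1 µM AZ10606120 preincubated for 30 minutes. I'd add matching wells with the larger dye TO-PRO-3. Antagonist-sensitive uptake of both dyes would support a large pore. If only the faster line admits TO-PRO-3, the slower one has no detectable large pore under these conditions. Brightfield would reveal rupture, and finishing with 0.1% Triton would let us normalize to each line's maximum.

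Parallel Fluo-4 wells would help distinguish the causes. A weak calcium response would favor fewer working receptors, which surface staining could check. A prompt, strong, antagonist-sensitive response with delayed ethidium entry would point to altered pore formation, making isoform-specific qPCR and a pannexin 1 inhibitor the next steps.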